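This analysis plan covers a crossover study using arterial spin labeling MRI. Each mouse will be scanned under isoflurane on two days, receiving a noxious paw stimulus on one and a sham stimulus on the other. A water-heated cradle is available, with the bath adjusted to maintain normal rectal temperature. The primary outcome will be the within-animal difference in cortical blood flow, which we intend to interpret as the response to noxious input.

Rectal temperature alone will not qualify a session, because it misses belly contact that can reach 45 °C or more in such cradles. Whether that heat alters pain responses is unknown, so we will not assume it cancels between days. Beforehand, fiber-optic probes calibrated inside the magnet will measure directly over the pipes, and any cradle reaching about 40 °C will be retired. Primary analysis will use mice suspended on a grid in a chamber with 36.0 °C air, with rectal, back and belly readings at 36.3 ± 0.5 °C.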